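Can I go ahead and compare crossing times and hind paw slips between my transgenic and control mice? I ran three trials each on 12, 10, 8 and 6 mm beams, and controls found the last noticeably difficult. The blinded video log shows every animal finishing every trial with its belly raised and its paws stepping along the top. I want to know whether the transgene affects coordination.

Best answer: Comparing times and slips is standard, though it can mislead when impaired mice crawl at walking speed. That is why trials get sorted into walks, crawls and failures first. Labs differ on this masking, so anyone seeing crawls should time them against walks.

Your log shows that all your mice walked, so go ahead. Average time and slips per mouse at each diameter, and compare genotypes with correction for multiple tests. Examine all four beams, because only the intermediate or narrowest ones may separate the groups. Further style analysis would add little.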